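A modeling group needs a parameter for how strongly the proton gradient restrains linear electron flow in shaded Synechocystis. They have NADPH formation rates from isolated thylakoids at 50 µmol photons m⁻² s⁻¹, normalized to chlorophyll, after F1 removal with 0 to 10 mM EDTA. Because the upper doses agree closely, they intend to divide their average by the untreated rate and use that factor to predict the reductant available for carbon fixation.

The rates are normalized to chlorophyll, yet phycobilisomes contain no chlorophyll and EDTA removes them alongside F1.

In limiting light, write the rate approximately as v = kLU, where k is constant, L is light capture and U increases as proton backpressure falls. The proposed factor is then v/v₀ = (L/L₀)(U/U₀). The model needs U/U₀ alone. EDTA lowers L while raising U, so their product can stay flat, making a roughly twofold effect look like a gain of one third.

To isolate U/U₀, make L equal L₀ experimentally. Strip with 10 mM EDTA and sonication, then wash twice into 10 mM MgCl₂ buffer. Give stripped and unstripped membranes purified phycobilisomes, using about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in each milliliter. Incubate for 20 minutes in darkness at room temperature, pellet, and reassay. Add more antennae until neither rate rises.

Use the new ratio once the stripped rate approaches that of reconstituted controls containing 2 mM ADP and 5 µM FCCP. Support is limited to one light intensity, so remeasure for any others modeled.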